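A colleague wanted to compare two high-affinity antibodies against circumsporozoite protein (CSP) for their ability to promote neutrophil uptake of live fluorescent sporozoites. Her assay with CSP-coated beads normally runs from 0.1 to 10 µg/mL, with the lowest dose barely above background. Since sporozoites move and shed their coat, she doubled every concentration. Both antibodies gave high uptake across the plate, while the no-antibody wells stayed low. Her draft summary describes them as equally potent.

The plate cannot support that conclusion, because every dose was probably saturating. Beads can make strong CSP antibodies look much weaker than they are on parasites, where a few ng/mL may suffice. Doubling the doses moved the wrong way, and the highest ones may also have killed sporozoites.

She should make her old bottom dose the new top, running 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL with the same control. This starting range has little evidence behind it, so she should shift it until both curves show their rise before comparing potency.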